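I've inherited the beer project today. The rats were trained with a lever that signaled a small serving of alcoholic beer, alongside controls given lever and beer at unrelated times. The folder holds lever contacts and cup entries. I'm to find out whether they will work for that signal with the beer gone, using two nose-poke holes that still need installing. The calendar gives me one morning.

I should plan four daily tests and pick out the sign-trackers from lever contacts first. With ethanol cues, reinforcement can be missed on day one, turn up on only some later days, and involve only those rats. One flat morning would settle little.

Beer might behave more like food, though. Other laboratories commonly see food cues work in one session, with no habituation described, and the ethanol delay is one laboratory's finding. I'll check by following both holes across days.

I'll remove the cup and serve nothing. The active hole will yield 2.5 seconds of lever for three pokes running, then follow variable-ratio 2, while the other yields nothing. Sessions will last 30 minutes from the first active poke, or 60 without one.

My measure is the paired rats' active-minus-inactive count less the controls'. I'll model group, hole and session together, with corrected comparisons set beforehand, including sign-trackers against their paired companions.

Could brief habituation save me three mornings? I can't count on it producing a first-test preference, and blaming exploration of the holes is still only a hypothesis.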